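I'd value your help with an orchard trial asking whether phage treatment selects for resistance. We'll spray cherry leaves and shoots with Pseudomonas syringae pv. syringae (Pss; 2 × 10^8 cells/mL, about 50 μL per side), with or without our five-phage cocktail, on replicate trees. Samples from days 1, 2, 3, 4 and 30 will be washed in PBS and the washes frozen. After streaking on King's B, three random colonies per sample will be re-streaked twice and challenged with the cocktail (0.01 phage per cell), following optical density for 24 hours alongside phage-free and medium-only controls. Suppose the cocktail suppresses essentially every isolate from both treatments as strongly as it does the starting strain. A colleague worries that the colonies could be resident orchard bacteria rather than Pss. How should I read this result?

Read it as evidence that resistance to the cocktail did not become common in the recoverable Pss population over 30 days.

Your colleague is right that King's B grows other orchard bacteria, but consider how those would behave in your assay. Phages have narrow host ranges, so unrelated residents would grow through the challenge and look resistant. Misidentification would have been a serious question had you found many unsuppressed isolates. To explain your result, residents would have to dominate the colonies you picked and also be just as susceptible as your starting strain. At 0.01 phage per cell, that requires them to support efficient phage multiplication. You also applied about 10^7 Pss cells per side, making your strain much the likeliest source. An occasional susceptible resident P. syringae could be included without changing the conclusion.

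You can report that isolates from treated and untreated trees remained as sensitive to the cocktail as the starting strain, with no detectable selection for resistance, giving the number tested for each treatment and day.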